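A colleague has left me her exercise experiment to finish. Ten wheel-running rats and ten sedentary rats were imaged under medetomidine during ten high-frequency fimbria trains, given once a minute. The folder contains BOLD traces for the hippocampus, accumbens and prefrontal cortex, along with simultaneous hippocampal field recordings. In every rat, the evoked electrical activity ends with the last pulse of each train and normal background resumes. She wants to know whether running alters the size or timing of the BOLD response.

Before averaging this kind of experiment, I need to know whether the sessions share a response state. High-frequency fimbria stimulation can set off afterdischarges on the first train, often in about half the animals. That shows up as a long hippocampal BOLD elevation and goes with altered responses many trains later. When it happens in only some sessions, I have to sort them before comparing groups.

Here the field recordings settle the matter. An afterdischarge is activity that outlasts the stimulus, and no rat has any. The BOLD shape would only be an indirect sign of something she measured directly. I'll do the ordinary group comparison with all twenty rats.

I'll start by hiding the housing labels and checking motion, electrode placement and physiological logs against one set of criteria. The same anatomical regions will be used for everyone.

For each train, I'll take the previous 12 seconds as baseline and express the signal as 100 × (signal / baseline − 1). I'll plot amplitude across trains to confirm where it levels off. At this spacing, the fifth through tenth should give a stable average, and I'll describe the first response separately.

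From each rat's averaged response I'll take amplitude and time to peak in each region. Timing gets its own comparison because it can shift while amplitude stays the same.

I'll compare runners with sedentary rats using Welch's t-tests, with the animal as the unit, and apply a Holm correction across regions and measures. The figures will show individual rats, group differences and confidence intervals.

Cutting these animals into faster and slower recoverers would only create arbitrary, smaller subgroups. In the methods I'll state that the recordings showed no afterdischarges and that the groups were analyzed whole.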